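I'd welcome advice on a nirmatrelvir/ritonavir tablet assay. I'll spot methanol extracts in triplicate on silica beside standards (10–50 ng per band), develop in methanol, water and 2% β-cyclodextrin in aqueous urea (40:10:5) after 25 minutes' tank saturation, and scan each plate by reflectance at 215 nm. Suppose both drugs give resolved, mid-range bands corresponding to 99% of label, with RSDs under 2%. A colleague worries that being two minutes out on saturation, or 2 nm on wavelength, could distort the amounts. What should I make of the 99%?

The 99% comes from comparing sample bands with standards developed on the same plate and read in the same scan. A change in conditions can therefore bias the amount only if it affects a drug in the extract differently from the same drug in the standard, or spoils the separation or calibration.

Tank saturation influences solvent evaporation from the layer, and hence migration and band shape. By 25 minutes, however, the vapour is generally changing slowly, so 23 or 27 minutes should shift Rf only slightly, perhaps by a few hundredths as a rough estimate. Standards and samples move together. To matter, the shift would have to merge the drugs or push one into an interfering band or the solvent front, and the resolved bands give no sign of that.

Wavelength deserves a little more thought, because 215 nm lies where absorbance can change steeply, particularly for nirmatrelvir with its weak amide chromophores. A 2 nm offset could noticeably alter raw peak areas. Yet if the response fell by, say, 10%, it would fall for the standards too, and that plate's calibration would return essentially the same amount. Bias would require the signal to approach the noise, or a co-migrating substance with a different spectrum to contribute appreciably. Mid-range bands with RSDs below 2% argue against the first, and nothing described suggests the second. The concern would carry more weight if a calibration were borrowed from another plate or scan.

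The result can be taken at face value: both drugs are present at about 99% of label, indistinguishable from the full labelled amount at this precision. Deviations of two minutes or 2 nm are unlikely to move it beyond the ordinary scatter. They can be documented as robustness checks in a formal validation, but give no reason to correct or repeat this assay.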